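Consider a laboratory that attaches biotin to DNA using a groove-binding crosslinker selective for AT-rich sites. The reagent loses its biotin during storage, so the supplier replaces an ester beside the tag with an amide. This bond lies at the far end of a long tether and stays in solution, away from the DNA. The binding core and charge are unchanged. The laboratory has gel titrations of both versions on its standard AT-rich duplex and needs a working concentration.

Rejecting these titrations for covering only one sequence would be a mistake. Sequence preference can reverse when stabilization removes a group that both favors the native site and excludes others. Here the altered bond never contacts DNA, and every recognition group remains, so the standard duplex is still an appropriate substrate. For each lane, divide the crosslinked intensity by the sum of the crosslinked and uncrosslinked intensities. Plot that fraction against concentration, and choose the lowest concentration of the new reagent that gives the required yield.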